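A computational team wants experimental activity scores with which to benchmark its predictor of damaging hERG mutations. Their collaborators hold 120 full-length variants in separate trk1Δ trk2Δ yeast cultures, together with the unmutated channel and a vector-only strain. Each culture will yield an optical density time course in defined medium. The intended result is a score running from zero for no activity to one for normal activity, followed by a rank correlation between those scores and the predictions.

The usual approach is to select at no more than 1 mM KCl and normalise to the controls. Its flaw is that normal hERG does not support growth there, so the normalisation divides noise by noise.

To see this, start from exponential growth. Blank-corrected density follows OD(t) = OD(0)·exp(rt), so the slope of its logarithm gives the rate r. At potassium concentration K, define

D(K) = r(unmutated) − r(vector)

S = [r(variant) − r(vector)]/D(K).

If each rate has an error of about σ, the error in S is of order σ/D. A useful benchmark therefore needs a large D.

When potassium is very scarce, both controls starve and D is near zero. When it is plentiful, both grow through background uptake and D vanishes again. Since hERG reduces the potassium requirement only modestly, D peaks close beneath the vector's own threshold, at about 5–10 mM. Testing more variants cannot make up for missing that peak.

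This leads to the following procedure.

1. Expand both controls in 100 mM KCl, and wash away the carried-over potassium.
2. Dilute to OD 0.05 in the inducing medium intended for the panel, held at pH 6.0 with a potassium-free buffer.
3. Supply 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl, and measure at room temperature over four to five days.
4. Calculate D throughout, and take its largest reproducible value among concentrations where the vector hardly grows. If a figure is needed in advance, pencil in 7.5 mM.
5. Measure S for every variant there, with both controls alongside.
6. Set aside strains that grow poorly at 100 mM, then calculate the rank correlation.

The range rests on limited evidence, and laboratories do not all agree, so check that D clearly exceeds replicate scatter locally. Resolution among variants is also unestablished. Require a known inactive allele to score near zero before judging the predictor.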